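A yeast prion researcher naturally assumes that amyloid aggregates will smear on a detergent gel and dissolve when boiled. Some especially resistant ones enter the gel only after boiling, probably because heat fragments huge assemblies. Insisting on the customary pattern misses them.

A cell engineer expects clones given an extra CRY1 gene to contain more of that clock protein. Working clones can contain less, possibly because it suppresses its own production and its protective partners. In both fields, an expectation used as an entrance test shuts out real positives.

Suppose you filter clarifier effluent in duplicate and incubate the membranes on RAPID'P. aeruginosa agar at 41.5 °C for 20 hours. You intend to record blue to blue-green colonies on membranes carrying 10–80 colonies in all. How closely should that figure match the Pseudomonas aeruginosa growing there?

Expected appearance is again the entrance test, so unconventional positives will go unrecorded. Blue corresponds to the customary smear or abundant protein, and brown-tinged colonies to the overlooked positives. Expect a poor match: most true effluent colonies have a brown tinge, and about four in five purely blue or green ones are other organisms.

Accepting brown still leaves impostors. The remedy is particular to this agar, where many of them grow on a membrane but fail without it, possibly because it limits their exposure to selective agents.

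1. Mark all blue, green, brown and mixed colonies.
2. Restreak each directly on the same agar, up to eight per plate.
3. Incubate identically, expecting roughly a quarter to fail and nearly all P. aeruginosa to regrow.
4. Record those that regrow in any listed colour.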